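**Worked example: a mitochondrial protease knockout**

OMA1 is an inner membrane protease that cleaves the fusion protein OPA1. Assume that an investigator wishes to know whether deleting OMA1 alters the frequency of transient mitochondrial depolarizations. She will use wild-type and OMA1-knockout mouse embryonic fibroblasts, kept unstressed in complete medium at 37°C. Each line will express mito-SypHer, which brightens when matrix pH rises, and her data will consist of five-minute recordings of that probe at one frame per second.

Brief matrix pH rises, called mitoflashes, accompany depolarizations and are often counted in their place. The substitution breaks down in mouse embryonic fibroblasts that lack OPA1 itself, where detectable flashes all but vanish although depolarizations remain about as frequent. Cell-death inducers also weaken the correspondence in wild-type fibroblasts. Because experience varies from one laboratory to another, such experiments need their own simultaneous recording of pH and potential.

Here the deleted gene is OMA1. The cells still contain OPA1, and they are under no stress. In unstressed mouse embryonic fibroblasts, flashes track depolarizations in both the wild type and the OMA1 knockout, so the ordinary analysis applies to both sides of this comparison.

The investigator should count abrupt, reversible SypHer increases that stand clear of baseline noise, using identical criteria for the two lines. Dividing each cell's total by five gives its rate per minute. She then compares the lines across independent cultures and reads any difference in flash rate as a difference in depolarization frequency.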